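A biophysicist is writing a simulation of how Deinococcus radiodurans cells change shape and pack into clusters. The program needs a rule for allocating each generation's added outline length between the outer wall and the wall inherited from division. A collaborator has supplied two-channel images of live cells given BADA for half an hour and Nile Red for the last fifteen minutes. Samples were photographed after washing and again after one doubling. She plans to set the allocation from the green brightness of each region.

Brightness requires incorporation, and under these conditions growing septa incorporate essentially no BADA. Her rule would wrongly assign them almost zero growth.

Instead, treat color as a record of origin. A starting cell has green peripheral length G₀ and septal length R₀, visible only through Nile Red. If the label stays in place, one doubling turns these into green length G₁ and red-only length R₁ around the outside of its two daughters. Their new septum descends from neither region and is excluded.

Fit ellipses with semi-axes a and b to the membranes. Each arc has length ∫√(a²sin²t + b²cos²t) dt over its parametric angles, and G is the perimeter minus R. The septum-derived share of added length is therefore

f = (R₁ − R₀)/[(R₁ − R₀) + (G₁ − G₀)].

The periphery receives 1 − f. Use mean lengths from 40–50 pairs per time across independent cultures, all symmetric, just separated, and without new ingrowth.

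Because the staining pattern rests on little evidence, she should first verify dark starting septa, fully green peripheries, and normal doubling.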